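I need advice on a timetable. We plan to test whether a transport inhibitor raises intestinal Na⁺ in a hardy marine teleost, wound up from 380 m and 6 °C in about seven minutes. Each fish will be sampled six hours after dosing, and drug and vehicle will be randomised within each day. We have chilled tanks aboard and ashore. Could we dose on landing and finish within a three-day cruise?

Day-to-day variation would be most reviewers' objection, but randomising within days covers that. My hesitation is that your experiment starts just after a collection procedure that can load the very compartment you measure. A system that has taken in outside material is busy clearing it, so a treatment applied then acts on a moving baseline. Controls share the disturbance, but cannot tell you what the treatment would do without it.

Your fish may well land with extra salt in the anterior intestine. High Na⁺ in both groups could obscure the rise you expect, or the drug could slow clearance of that load and appear to have a large effect on resting transport.

An ascent as brief as yours probably pushes seawater into the gut, even in species with no swim bladder. Anterior Na⁺, Cl⁻ and osmolality go up, Mg²⁺ goes down, and the profile looks deceptively like absorption. I would use the cruise for collecting and book several weeks ashore. Sample a few untreated fish on deck as a record of capture effects, and put the rest straight into aerated seawater at 6 °C. About nine days to seven weeks of holding is workable, while anything shorter is of unknown adequacy. Sample untreated fish at intervals, and start dosing once their values are level and gut osmolality is close to plasma osmolality. Reserve at least four days without food or handling before each run.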